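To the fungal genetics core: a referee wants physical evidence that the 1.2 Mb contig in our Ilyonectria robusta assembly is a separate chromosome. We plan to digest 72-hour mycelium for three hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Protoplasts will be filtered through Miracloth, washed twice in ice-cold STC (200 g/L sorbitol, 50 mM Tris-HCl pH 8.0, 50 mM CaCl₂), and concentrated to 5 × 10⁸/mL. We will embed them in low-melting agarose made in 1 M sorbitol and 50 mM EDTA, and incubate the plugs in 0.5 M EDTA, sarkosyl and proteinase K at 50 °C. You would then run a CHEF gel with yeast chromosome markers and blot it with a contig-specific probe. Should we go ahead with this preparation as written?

The blot will show where DNA complementary to the probe migrates. A discrete band near 1.2 Mb would support a separate chromosome, provided that breakage or another molecule cannot give the same signal and degradation does not erase it.

The most suspicious ingredient is the 50 mM calcium in STC, which could use up the EDTA in the agarose and leave nucleases active. Assuming equal volumes are mixed, calcium and EDTA would each be about 25 mM, leaving little spare chelator. At that stage, however, the DNA is still inside intact protoplasts. The STC contains about 1.1 M sorbitol and the agarose 1 M, so osmotic support is continuous. Lysis begins in 0.5 M EDTA, a large excess, with detergent and proteinase K present. Nucleases in the crude wall enzymes are likewise kept outside the cells and then reduced by two cold washes. Neither concern justifies changing buffers.

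Older mycelium can digest poorly, and cells that retain walls would hold DNA in the wells. Here filtration removes most hyphal debris, and concentrating to a stated count will expose a poor yield before any plugs are cast. Assuming a genome of about 60 Mb and one nucleus per protoplast, the suspension contains roughly 30 µg of DNA per mL, ample for hybridization without serious overloading.

Random breakage of a larger chromosome would give a smear, so it should not imitate a sharp band of the predicted size. If the contig belongs to a larger chromosome, the signal should instead lie higher or in the compression zone. A comigrating chromosome could mislead on the stained gel, but the contig-specific probe addresses that, and yeast markers bracket 1.2 Mb well.

Go ahead with the preparation as written. Confidence is high that it is suitable for the referee's test, whichever way the result falls.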